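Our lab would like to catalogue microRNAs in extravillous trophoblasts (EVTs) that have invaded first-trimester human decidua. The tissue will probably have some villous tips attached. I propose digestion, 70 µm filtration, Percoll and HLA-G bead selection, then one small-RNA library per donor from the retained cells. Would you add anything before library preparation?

A catalogue made straight from that eluate could list syncytial microRNAs as EVT products. HLA-G selection of villous digests can retain syncytiotrophoblast fragments, and attached villi make that a risk for your decidua.

Stain a portion with Hoechst and survey about 600 objects, telling true multinucleated fragments from aggregates. If fragments appear, pipette out smaller, mononucleated cells under a microscope and compare CGB and your key microRNAs with whole eluate by qPCR. Where carryover matters, use picked cells for small inputs, or try straining near 20 µm and measure fragment removal and EVT loss.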